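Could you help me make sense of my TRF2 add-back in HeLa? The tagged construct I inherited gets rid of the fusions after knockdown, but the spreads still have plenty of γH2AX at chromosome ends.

Most likely you have a partial rescue. It takes much less TRF2 to block fusions than to keep ATM quiet, so a weak or slightly impaired add-back gives just this pattern. That assumes your counts exceed those in control HeLa processed alongside, so check that first, as some sublines have short telomeres and a substantial baseline.

I'd work through the causes in this order:

1. There may be too little TRF2 at telomeres. Blot with a TRF2 antibody to compare against endogenous levels in parental cells, and stain for the tag, since a normal average can hide many low expressers. If the tagged band drops after knockdown, make the construct resistant with silent changes. Otherwise, sort or retransduce for near-endogenous expression. Avoid a large excess, which itself damages telomeres.

2. The construct may be compromised. Sequence the whole plasmid, because inherited constructs can carry forgotten mutations or deletions. Check the tag position and whether it encodes the 500 or 542 residue form. If expression and sequence are right, compare with untagged TRF2, and move or shrink the tag if that rescues better.

3. The harvest may be creating the foci. Prolonged mitotic arrest deprotects telomeres without fusing them. If you use colcemid for more than about 2 h, cut it to 1 h and see whether the counts fall.

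4. The damage may predate the rescue. If you knocked down first, remake the line with the add-back established beforehand.

The quickest informative experiment is to run control, knockdown, add-back alone and knockdown plus add-back together, with 1 h colcemid and a matching blot. Score about 30 spreads each, counting only γH2AX at ends marked by telomere FISH. Foci that rise only after knockdown indicate incomplete rescue, foci with the add-back alone suggest overexpression or a dominant effect, and equally high controls point to the cells or harvest. If the baseline stays high, move to a long-telomere line such as HeLa 1.3.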